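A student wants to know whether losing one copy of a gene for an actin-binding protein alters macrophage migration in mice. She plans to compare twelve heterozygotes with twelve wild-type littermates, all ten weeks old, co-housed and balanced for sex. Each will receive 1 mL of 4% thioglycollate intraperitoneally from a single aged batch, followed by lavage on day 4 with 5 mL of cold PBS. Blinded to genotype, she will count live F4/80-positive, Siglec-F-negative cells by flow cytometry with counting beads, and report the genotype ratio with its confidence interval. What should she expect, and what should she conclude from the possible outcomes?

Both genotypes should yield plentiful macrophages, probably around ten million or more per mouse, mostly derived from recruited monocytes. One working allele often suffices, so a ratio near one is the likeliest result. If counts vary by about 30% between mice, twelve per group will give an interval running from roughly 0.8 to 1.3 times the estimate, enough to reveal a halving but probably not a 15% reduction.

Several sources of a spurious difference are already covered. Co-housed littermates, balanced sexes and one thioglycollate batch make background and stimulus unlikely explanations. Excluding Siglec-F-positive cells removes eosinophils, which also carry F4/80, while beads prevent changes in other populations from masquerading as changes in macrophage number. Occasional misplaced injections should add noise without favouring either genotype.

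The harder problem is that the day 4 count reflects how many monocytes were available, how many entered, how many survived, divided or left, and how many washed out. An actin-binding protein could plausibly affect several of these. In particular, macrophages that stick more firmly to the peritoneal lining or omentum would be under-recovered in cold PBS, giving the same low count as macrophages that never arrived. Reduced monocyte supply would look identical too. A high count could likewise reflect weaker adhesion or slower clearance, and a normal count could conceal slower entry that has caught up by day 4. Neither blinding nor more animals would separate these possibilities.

What would the count do if heterozygous cells really were slower at every step? They would enter more slowly, but might also leave more slowly. Near a steady state, the number present equals influx divided by the loss rate per cell, so halving both changes nothing. We cannot know that this happens here, but it means that even a large defect could give a precise ratio of one. Equal counts therefore need a direct test as much as unequal ones do.

She should keep the lavage as a measure of accumulation and, whatever it shows, put equal numbers of the recovered macrophages into transwells with and without MCP-1, comparing basal and stimulated migration separately. She should also measure exit by transferring labelled cells of each genotype into inflamed wild-type cavities and counting arrivals in draining nodes. Agreeing differences would support altered migration even with equal counts. She should call migration normal only if both intervals fall within margins set beforehand, and otherwise report an inconclusive or assay-specific result.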